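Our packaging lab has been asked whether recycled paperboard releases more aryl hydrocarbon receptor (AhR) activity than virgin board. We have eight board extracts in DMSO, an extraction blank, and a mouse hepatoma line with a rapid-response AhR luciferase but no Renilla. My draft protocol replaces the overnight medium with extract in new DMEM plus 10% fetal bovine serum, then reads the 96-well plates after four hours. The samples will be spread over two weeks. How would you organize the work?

The detail that matters is the new DMEM going on four hours before the read. That medium can activate AhR by itself, even when shielded from light, giving signals as much as a few hundred times those in phosphate-buffered saline (PBS). Fetal serum suppresses this by anything from about a third to almost completely. Weak extracts could disappear, and a difference between weeks could pass for a difference between boards. Expose the cells without medium, as follows.

1. Plate the cells in their usual medium one day ahead.
2. Dilute the extracts in warm PBS lacking calcium and magnesium, holding DMSO at 0.1% everywhere. Use a preliminary dilution series to find non-toxic, non-saturating doses, and compare equal masses of board.
3. Include vehicle, extraction blank, extracts and a known agonist in triplicate or more. Duplicate that layout with 10 µM CH-223191, an AhR antagonist.
4. Draw off the medium, rinse gently with PBS and add 100 µL per well. After four hours at 37°C, confirm that the cells remain attached, then aspirate carefully and lyse.
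5. Divide each reading by the mean vehicle reading in the same fluid. Since you lack Renilla, run a parallel viability plate. A drop with antagonist supports AhR involvement, though leftover signal does not disprove it.
6. Repeat the recycled versus virgin comparison in pure adult human serum, where background is also low. The order of samples can flip between fluids, so give your client both results.
7. Confirm positives by Cyp1a1 mRNA in either fluid. Choose serum for protein measurements or extended exposures.

This advice rests on sparsely replicated work in carcinoma cells, and your mouse line may have a different background. On several days, test vehicle in PBS, human serum and your complete medium, with and without antagonist. You want a low, reproducible baseline that hardly falls with antagonist. Treat small differences between boards cautiously, and draw no conclusions about activation in consumers.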